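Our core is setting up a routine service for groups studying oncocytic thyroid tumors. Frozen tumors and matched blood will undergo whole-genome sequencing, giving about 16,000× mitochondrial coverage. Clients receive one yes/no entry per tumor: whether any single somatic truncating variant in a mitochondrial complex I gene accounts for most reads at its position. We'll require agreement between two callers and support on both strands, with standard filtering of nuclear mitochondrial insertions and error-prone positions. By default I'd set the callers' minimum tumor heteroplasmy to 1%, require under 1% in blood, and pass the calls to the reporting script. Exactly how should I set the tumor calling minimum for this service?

Let's start from what the client receives. A tumor is positive only when one qualifying variant exceeds 50% of the reads at its position, so the calling minimum matters only if it changes whether such a variant reaches the report. At 16,000×, a 1% call represents about 160 reads, while a reportable one needs more than 8,000.

Could a permissive minimum produce a false yes? We will admit some low-level artifacts and residual nuclear insertion reads, but they sit far below a majority, and because the rule concerns a single variant, they cannot add up to one. Requiring two callers and both strands thins them further.

A false no is the more interesting possibility. Suppose we have a real frameshift in a homopolymer, as is common in these tumors, and the 1% minimum admits a minor slippage allele beside it. The callers might disagree about that minor allele, but both would still see the dominant one in thousands of reads, and ordinary allele-level matching retains it. Slippage could also affect the blood filter or get a position masked, but neither depends on the tumor minimum, so adjusting it would rescue nothing.

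What about normal tissue diluting a true variant? That can pull it below half, although the abundant mitochondria of oncocytic cells work in our favor. We have also defined the result by read fraction, so that tumor would correctly be a no. Near the boundary, the sampling standard error is about 0.4 percentage points, again whatever minimum we choose.

We would therefore expect the same reports at 1%, 5% or 10%, and there is no appreciable risk for tuning to remove. Keep the minimum at 1% and run the service as planned.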